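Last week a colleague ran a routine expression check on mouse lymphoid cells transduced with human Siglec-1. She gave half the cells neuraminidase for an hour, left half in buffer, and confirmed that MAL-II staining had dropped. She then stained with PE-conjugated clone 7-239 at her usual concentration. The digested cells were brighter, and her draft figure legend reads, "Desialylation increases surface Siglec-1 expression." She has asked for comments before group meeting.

The only antibody in this figure is 7-239, and the samples differ in sialylation. That clone undercounts Siglec-1 when the receptor is engaged by sialic acids on its own membrane. Half-maximal binding at about 3 nM does not protect it, plausibly because the weak ligands are tethered so densely nearby. Brighter staining is therefore expected after digestion even if receptor number is constant.

I would repeat the experiment with clone 7D2 in parallel tubes, titrating both antibodies on digested and undigested cells. Although 7D2 also binds the terminal domain and blocks ligands, it responds only slightly to desialylation and better reflects abundance.

She should subtract background, calculate each clone's digested-to-buffer ratio of medians, and divide the 7-239 ratio by the 7D2 ratio. If that value repeatedly exceeds one while 7D2 barely moves, the legend should say "increases Siglec-1 accessibility." If both climb substantially, an expression claim needs independent support, such as surface biotinylation with immunoblotting. The clone difference has had little testing, so she should establish its size in her own cells.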